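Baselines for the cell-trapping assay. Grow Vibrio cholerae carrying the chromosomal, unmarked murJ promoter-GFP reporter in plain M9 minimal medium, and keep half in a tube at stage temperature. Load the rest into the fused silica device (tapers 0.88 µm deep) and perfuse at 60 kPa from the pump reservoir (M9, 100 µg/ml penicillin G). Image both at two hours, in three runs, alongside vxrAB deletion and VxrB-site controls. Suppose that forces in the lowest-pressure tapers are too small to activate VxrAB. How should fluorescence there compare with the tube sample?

The lowest-pressure tapers should match the tube only if force is the sole activating difference between them. However, the reservoir contains penicillin G and the tube does not. Penicillin inhibits peptidoglycan cross-linking, and the resulting wall damage is a strong stimulus for VxrAB, which drives murJ expression.

The dose is ample, since 100 µg/ml is roughly 0.3 mM. Channels of this depth hold tiny volumes, and a small molecule diffuses a cell length in milliseconds, so even slow perfusion keeps every trapped cell supplied. Wall damage and transcription should develop within tens of minutes, and GFP matures on a similar timescale, comfortably inside two hours. Vibrio cholerae tolerates penicillin well, tending to lose its rod shape while surviving, so lysis is unlikely to erase the response.

Other features of the device, such as silica contact or fresher nutrients and oxygen, could also shift fluorescence. These would have to rival a direct attack on the cell wall to dominate, which is unlikely. The vxrAB deletion and VxrB-site controls cannot identify the cause, because they would remove both antibiotic and mechanical induction.

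Cells in the lowest-pressure tapers should therefore be clearly brighter than the tube sample, despite negligible mechanical activation, and the excess should largely disappear in the mutant controls. To obtain a mechanical baseline, perfuse with the same antibiotic-free M9 used in the tube. If penicillin is needed, add it to the tube at the same time and concentration, recognising that both baselines will then be induced and may leave less room for a response to load.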